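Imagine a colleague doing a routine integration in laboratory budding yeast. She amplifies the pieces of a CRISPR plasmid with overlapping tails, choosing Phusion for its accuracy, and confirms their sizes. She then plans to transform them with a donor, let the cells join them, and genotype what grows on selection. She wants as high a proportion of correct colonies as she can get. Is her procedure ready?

Her procedure guards against PCR mutations but overlooks a larger source of unedited colonies, which is plasmids with pieces left out. Any assembly containing the marker and yeast origin can survive selection. Phusion-made Cas9 in particular can assemble poorly, possibly because its ends are incomplete, although that cause is unproven.

Before transforming, she should dilute each purified piece and amplify it again with primers about 20 bases long that match its two tips. Reusing the long primers would give a band with or without intact overlaps. She also needs a correctly assembled plasmid as a positive control and a reaction without template, and should fix the assay if either misbehaves.

When every piece gives a product, she can go ahead. When one fails beside a working control, she should remake the plasmid pieces with PrimeSTAR GXL and retest. Replacing poorly assembling Phusion parts this way can raise the edited share by about half, despite the lower fidelity. If she has no way to run the check, she should make all the plasmid pieces with GXL from the outset.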